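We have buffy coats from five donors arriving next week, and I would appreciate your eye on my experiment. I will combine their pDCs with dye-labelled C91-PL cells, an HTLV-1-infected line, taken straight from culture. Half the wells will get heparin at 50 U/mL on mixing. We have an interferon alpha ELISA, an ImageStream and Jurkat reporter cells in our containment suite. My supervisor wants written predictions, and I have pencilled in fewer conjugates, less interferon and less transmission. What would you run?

I would change those predictions to more conjugates, more interferon and no detectable change in transmission. Your cells will retain their viral biofilm. That surface matrix probably protects virions from competition, while heparin's many charges may help it cling to pDCs. Little work supports this so far, so commit to a direction and obtain the magnitude yourself.

1. Verify the need for contact by comparing direct co-culture with C91-PL supernatant and a 0.4 µm transwell. Give other pDCs a soluble TLR7 agonist, with and without heparin, to check their competence and any direct drug effect.
2. Seed about 20,000 pDCs with 20,000 C91-PL cells. Include vehicle and doses on either side of 50 U/mL, then collect supernatants at 20–24 hours. Each donor serves as their own control.
3. Stop a duplicate, low-adherence plate at 4–5 hours. Pipette gently, fix, stain for CD123 and record roughly 8,000 ImageStream events. Reject double-positive images in which the cells merely share a frame.
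4. Compute conjugates / (conjugates + single pDCs + single C91-PL cells), with the same seeding ratio throughout. If you add another line, analyse its treatment effect separately, since contact frequency need not explain differences between lines.
5. Expose pDCs to biofilm prepared in heparin-free medium, then add heparin or vehicle. Heparin during extraction may disturb the matrix and answer a different question. Higher interferon here would show that something beyond cell pairing contributes.
6. Run your Jurkat reporter assay in its own wells, because the ELISA cannot tell you what happened to transmission.
7. Add an arm with the envelope's receptor-binding domain. This is where your pencilled expectation of less interferon and transmission belongs.

Should heparin raise both pairing and interferon while leaving the agonist response alone, write that the findings support enhanced adhesion, with bridging as the proposed mechanism.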